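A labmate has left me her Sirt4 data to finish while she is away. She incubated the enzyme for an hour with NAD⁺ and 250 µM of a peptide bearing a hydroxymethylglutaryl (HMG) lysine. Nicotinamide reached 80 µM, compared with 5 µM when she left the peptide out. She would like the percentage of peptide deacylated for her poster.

The net release is 75 µM, but I cannot call that 30% conversion. Although HMG peptide is a real Sirt4 substrate, it also provokes NAD⁺ hydrolysis that removes no HMG, and her blank had no peptide to provoke it. Taking roughly two fifths as productive gives 30 µM, or 12%.

I will mark that as preliminary, since the factor is uncertain for her peptide. To settle it, I will repeat her incubation, quantify product by LC-MS with standards, and divide by that run's net nicotinamide to get our own factor.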